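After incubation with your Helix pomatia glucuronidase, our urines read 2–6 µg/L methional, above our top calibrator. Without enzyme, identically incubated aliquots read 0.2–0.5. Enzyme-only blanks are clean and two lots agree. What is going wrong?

Probably nothing, except that your calibration range is too low for treated urine. Helix treatment can raise methional tenfold or more, even though it has no obvious conjugation site. Your controls fit release or formation from something in the urine: the blanks lack the precursor, and both lots would share the activity.

Extend the calibration to cover about 0.5 to 15 µg/L, check linearity, and rerun with a separate internal standard spike near 3 µg/L, ideally methional-d3. Keep analyte-to-standard ratios between 1:5 and 5:1, adjusting the spike for outlying urines. Diluting the finished extract won't change that ratio. Add the standard at a consistent stage, such as just after incubation, since methional is reactive.

Coelution with something released by digestion is less likely, but compare the m/z 48, 76 and 104 ratios with a standard, and check that the internal standard area is steady. If the ratios differ, try another column polarity.

The precursor is uncertain. Helix extract contains many activities besides glucuronidase, and methionine is one candidate, present at mg/L levels. If the source matters, incubate methionine in buffer at about 10 mg/L with and without enzyme. Alongside, run one urine with active Helix, boiled Helix, Helix plus extra methionine, and recombinant glucuronidase. More methional with added methionine supports that route. If boiled enzyme also produces it, suspect chemical oxidation promoted by metals or flavins in the extract. A similar rise with recombinant enzyme would instead suggest release from a conjugated precursor.

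Report free methional from undigested urine, and the increase as "released or formed by treatment", without calling it a glucuronide. If you need free methional and the conjugated analytes from one prep, validate a short digestion with recombinant glucuronidase against undigested urine, adding purified sulfatase if required.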